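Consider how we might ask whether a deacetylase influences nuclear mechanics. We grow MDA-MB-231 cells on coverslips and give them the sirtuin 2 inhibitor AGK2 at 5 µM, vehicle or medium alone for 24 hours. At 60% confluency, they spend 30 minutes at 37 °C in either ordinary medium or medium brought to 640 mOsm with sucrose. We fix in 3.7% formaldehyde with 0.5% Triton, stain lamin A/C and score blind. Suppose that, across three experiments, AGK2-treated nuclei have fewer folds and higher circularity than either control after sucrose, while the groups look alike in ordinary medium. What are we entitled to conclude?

We might first ask whether the shock was too weak to deform these nuclei. But 640 mOsm is roughly twice normal osmolarity and draws water out within minutes. Moreover, an inadequate challenge would leave all groups alike, whereas our controls end up more folded than the treated cells, so it was strong enough. The vehicle control excludes a solvent effect, and the similar shapes in ordinary medium tell us that AGK2 did not simply make nuclei rounder beforehand. We can therefore conclude that AGK2 makes these nuclei more resistant to osmotic deformation, as we would expect if inhibiting sirtuin 2 increases their rigidity.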